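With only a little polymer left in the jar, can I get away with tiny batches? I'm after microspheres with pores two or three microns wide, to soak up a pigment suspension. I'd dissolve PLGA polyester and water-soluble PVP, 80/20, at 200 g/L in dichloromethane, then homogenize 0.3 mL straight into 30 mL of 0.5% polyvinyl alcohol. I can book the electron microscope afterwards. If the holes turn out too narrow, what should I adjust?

Most people would try a longer etch in alkali, but that won't get you there. Your polymer solution is 1% of the bath volume. At that ratio, 80/20 PLGA/PVP in dichloromethane gives submicron pores, and etching beyond three minutes makes the particles highly porous while leaving the pores mainly submicron.

Make half as many batches, with 0.6 mL in each 30 mL bath. This blend gives micron-scale pores at 2–2.5%, so you can go up to 0.75 mL. Stop there, because pores are small or absent from 3%. For wider ones, hold 2% and increase the PVP share.

**Follow-up:** Why should the volume matter so much? Would a different explanation change what I do?

**Reply:** With too much solution, PVP probably escapes into the bath before the PLGA hardens, though mixing or water uptake by the droplets could be responsible instead. The fine pores at 1% remain unexplained. The advice rests on how this blend behaves, whichever cause is right, so use 0.6 mL.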